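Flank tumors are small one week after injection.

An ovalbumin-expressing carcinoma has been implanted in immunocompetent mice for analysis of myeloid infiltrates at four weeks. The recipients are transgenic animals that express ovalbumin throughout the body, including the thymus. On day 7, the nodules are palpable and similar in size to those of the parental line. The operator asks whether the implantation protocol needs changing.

Antigen-driven graft loss occurs when host CD8 cells see the antigen as foreign. There, 200 µg of depleting anti-CD8, given once intraperitoneally at implantation, can rescue take while allowing an abundant infiltrate with exhaustion markers about three weeks later. Subsequent immunotherapy may suffer, which calls for CD103 staining and undepleted treated controls. These recipients, however, express ovalbumin as a self protein and are tolerant to it, and their tumors are keeping pace with the parental line. Keep the protocol unchanged, continue measuring, and harvest as scheduled without depletion.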